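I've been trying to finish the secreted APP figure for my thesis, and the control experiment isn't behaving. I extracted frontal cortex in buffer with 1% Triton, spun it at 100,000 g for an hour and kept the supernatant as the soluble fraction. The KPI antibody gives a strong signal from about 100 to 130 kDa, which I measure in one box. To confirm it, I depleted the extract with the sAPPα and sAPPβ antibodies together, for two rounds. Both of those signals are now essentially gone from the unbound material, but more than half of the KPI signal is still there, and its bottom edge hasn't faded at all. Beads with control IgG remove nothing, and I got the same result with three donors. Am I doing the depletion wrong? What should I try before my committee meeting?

Your depletion looks fine, and the problem is most likely the extraction. Triton dissolves membranes, so full-length APP stays in the supernatant even at 100,000 g. The KPI antibody detects it, while antibodies specific for the cleaved ends leave it behind. The unchanged bottom edge is probably a separate band near 100 kDa, which KPI polyclonals can detect in cortex but neither sAPP antibody recognises. Its identity is unsettled. It may be immature full-length APP, which has not yet reached the compartments where most shedding occurs, or APLP2, which has a related KPI domain.

Before the meeting, I would do the following:

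1. Blot your saved input, unbound and bead fractions with an APP C-terminal antibody, such as Y188 or C1/6.1. Secreted APP lacks this epitope, so a signal matching the remaining KPI bands supports full-length APP. Use a 7% or Tris-acetate gel to spread the region out.
2. Deplete the unbound material with that antibody, alongside control IgG. Loss of the remaining KPI signal is stronger evidence than comigration.
3. Prepare a true soluble fraction from fresh pieces of tissue. Dounce in about ten volumes of cold, detergent-free TBS with protease inhibitors and EDTA, then spin at 100,000 g for an hour at 4 °C. Take the supernatant well clear of the pellet, and extract the pellet in Triton as your membrane fraction.
4. Check that the new supernatant lacks full-length APP and a membrane marker such as calnexin, then repeat your sAPP depletion. The upper KPI band should be weaker to begin with and now largely removable.

If a band survives both depletions, test for APLP2, and then for nonspecific binding using APP knockout lysate. If you have no tissue left, immunoprecipitate the Triton extracts with the cleavage-specific antibodies and blot for KPI, using a detection reagent that minimises IgG background.

For the committee, box only the KPI band that aligns with the upper sAPPα band, and record the 100 kDa band separately as unidentified. Relabel the measurement as Triton-extractable APP-KPI immunoreactivity, since even that tighter box cannot represent secreted APP alone. Show the depletion too, because it is a reproducible control that caught the problem.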